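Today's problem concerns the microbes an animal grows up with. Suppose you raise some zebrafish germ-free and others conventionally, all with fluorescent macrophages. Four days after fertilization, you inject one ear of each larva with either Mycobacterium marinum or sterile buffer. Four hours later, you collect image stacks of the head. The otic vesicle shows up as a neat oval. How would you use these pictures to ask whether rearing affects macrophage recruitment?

Most of you would count the cells in that oval, and in a three-day larva you would be right. One day later, however, responding macrophages tend to gather outside the wall, and fewer get in. Your two groups could have equally empty ears with very different crowds around them. We know this only from qualitative imaging, so I can give you neither the cause nor a correction factor.

In four-day fish, then, you count the neighborhood too. How far out? Take a pilot set of conventional larvae and graph cell density against distance from the wall, once for bacteria and once for buffer. Where those lines join, put your outer boundary, and keep that distance for everyone.

Now write down two numbers per fish, inside and around, and add them. Some of those cells lived there already or came for the puncture, so within each rearing group, subtract the average buffer total from the average infected total.

Finally, nudge the boundary both ways to test your answer, and film a few ears to see for yourself where the cells settle.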